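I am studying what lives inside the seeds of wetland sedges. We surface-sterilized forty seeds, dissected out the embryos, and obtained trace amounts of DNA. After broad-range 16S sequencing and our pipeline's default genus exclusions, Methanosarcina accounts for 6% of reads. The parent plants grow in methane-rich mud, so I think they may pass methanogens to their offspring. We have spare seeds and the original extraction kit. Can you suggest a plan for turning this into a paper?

The paper depends on showing that this DNA came from the embryos. With so little template, stray DNA introduced during processing can supply many of the reads, and methanogens are among the organisms that appear in extraction blanks. Standard exclusion lists largely overlook archaea because they were assembled from work on bacteria. Neither passing that filter nor suiting the mud demonstrates residence.

First, and most importantly, extract spare seeds alongside empty extraction tubes. Include collection blanks, rinse water, a mock dissection, and no-template reactions. Also test the original kit, although this only partly reconstructs the first run.

Second, amplify every control with every primer set used on the embryos, confirming that the primers cover Methanosarcina. Sequence them all, including those with no visible product.

Third, compare exact sequence variants before any exclusions, looking at both counts and prevalence. A variant shared with extraction blanks points toward the laboratory. One shared only with collection blanks points toward sampling. Use unfiltered proportions, because discarding a fraction f inflates the rest by 1/(1 − f). If you discarded two thirds, your 6% began as 2%.

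Fourth, check the plate layout and sequencing run. A sample rich in a variant can leak it into a blank through aerosols or barcode errors. Review excluded genera too, as sequences under about 97% identity to their references could be misnamed inhabitants.

Fifth, cross-check with SourceTracker, treating the controls as sources. Reads labeled "unknown" could still be contaminants, so seek confirmation from an independent extraction, a genome, or a culture.

Finally, describe recurring variants missing from the controls as probable residents, and those similarly represented in controls as possible contaminants. Until you have controls, state that their origin is unresolved. Too little is known about methanogens in blanks to treat any percentage as safe, and transmission to seedlings would need its own test.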